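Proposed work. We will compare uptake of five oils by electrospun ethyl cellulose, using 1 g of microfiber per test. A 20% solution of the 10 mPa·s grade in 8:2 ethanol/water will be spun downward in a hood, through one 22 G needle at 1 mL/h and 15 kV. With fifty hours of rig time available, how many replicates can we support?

Review. Your sample size hangs on a production rate inherited from habit. Such rates look like limits because moderate increases make things worse, even when a stable regime lies further out.

At roughly 0.2 g/h you could afford only duplicates, and trying 10 mL/h would seem to prove that you can't do better. That sacrifices precision unnecessarily. This solution becomes stable at 100–150 mL/h, probably because flow outstrips drying at the needle. The cone sits inside the bore, and the fibers are porous, bead-free and more uniform. The mats are weaker, but absorb more oil.

Plan on ten replicates per oil, which is about two hours' spinning at 25 g/h. First run 1, 10, 30, 60, 100 and 150 mL/h without stopping at the erratic settings, checking dry mass and electron micrographs. Then make every specimen at the fastest rate that consistently gives a steady jet and separate, unbeaded fibers.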